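Mutating an ABC transporter's catalytic glutamate to glutamine does not always prolong its closed state, in which the nucleotide-binding domains are joined. In surface-tethered bovine MRP1 in detergent at room temperature, with saturating ATP and substrate, mutant and wild type both reopen after about 30 seconds on average. Both close again within seconds, so they look mostly closed in short single-molecule FRET recordings. A closed structure likewise shows that a state is populated, not how long it lasts. Choose a "locked" reference on that basis, and you risk using one that keeps opening.

Wild-type MRP1 spends most of its closed time after hydrolysis, waiting for the domains to separate. One possible explanation for the matching lifetimes is that the mutant reopens without hydrolysis at a coincidentally similar rate. Alternatively, missed brief openings or tethering could hide a real difference.

The mutation does trap some transporters. It gives TmrAB in nanodiscs a closed half-life of about 24 minutes, and greatly prolongs the dimer-associated channel bursts of zebrafish CFTR. Whether it traps human MRP1, or bovine MRP1 in membranes or at 37°C, isn't established.

Vanadate is no guaranteed substitute. It raises wild-type MRP1's closed occupancy, but its effect on lifetime there isn't established. By cryo-EM, it leaves ABCB7 in nanodiscs and mouse P-glycoprotein in detergent mostly open, although for P-glycoprotein the resolution is low and EPR spectroscopy disagrees. Nor does turnover guarantee a closed population: cycling wild-type ABCG2 shows no fully closed class by cryo-EM.

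Whatever your transporter, record both the mutant and vanadate-treated wild type beside untrapped wild type, comparing closed occupancy and dwell time. Keep the ligands present while imaging. Workable concentrations for MRP1 are 5 mM ATP, 2 mM MgCl2 and 10 µM leukotriene C4, plus 1 mM orthovanadate for the vanadate sample. Vanadate traps ADP after hydrolysis, so it needs active enzyme.

Make recordings several times longer than the untrapped closed dwell by using longer frames and lower laser power. With photostabilized dyes, expect roughly 100 seconds at 300 ms frames, about 25 times longer than at 25 ms, at the cost of missing some fast transitions. Measure irreversible bleaching separately from reversible FRET drops, and correct dwell times for it. Report molecules that never close, and exclude them from kinetics.

Reject a candidate that is mostly open. If it is mostly closed but reopens as quickly as untrapped wild type, use it only to locate the closed FRET peak. Accept it as a trap only if it clearly outlasts untrapped wild type and stays closed as long as your experiment needs.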